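Recording with and without a channel blocker is meant to isolate one current, such as calcium entering through cardiac sodium channels. However, the concentrated caesium used to suppress potassium currents trickles out through the same channels. The blocker stops both flows, and subtraction understates the calcium.

Ion mobility measurements are meant to report protein shape. However, buffer salts mask the charges that draw some disordered chains together, leaving fewer compact molecules to measure. Both methods are altered by their own background ingredients.

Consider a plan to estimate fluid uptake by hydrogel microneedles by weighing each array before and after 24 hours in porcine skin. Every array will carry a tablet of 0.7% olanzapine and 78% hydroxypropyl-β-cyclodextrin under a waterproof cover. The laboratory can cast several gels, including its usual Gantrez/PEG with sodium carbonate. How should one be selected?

Here too, a background ingredient is plentiful enough for its lesser properties to emerge. Cyclodextrin bathes the gel as caesium bathes the channel and salt the chain, although the chemistry differs. Should the gel break, the weighing would combine fluid gained with material lost, much as the recording combines opposing currents, and uptake would read low.

This Gantrez/PEG gel does break. Cyclodextrin-rich tablets can detach its tips within 24 hours, by an unconfirmed mechanism that dry tests miss. Glucose causes no such loss but gives no detectable delivery, so exchanging the background ingredient would defeat the patch. Begin instead with citric-acid-crosslinked PVA/PVP, which remains intact. Qualify it in skin with the actual tablet for the whole period, alongside a glucose control. Examine each array and unwiped site under magnification, and accept weights only from complete arrays.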